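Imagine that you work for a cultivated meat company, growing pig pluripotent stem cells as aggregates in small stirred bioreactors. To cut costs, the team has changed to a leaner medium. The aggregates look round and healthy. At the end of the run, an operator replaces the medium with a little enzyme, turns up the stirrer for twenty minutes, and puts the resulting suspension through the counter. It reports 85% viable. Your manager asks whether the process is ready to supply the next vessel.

That percentage comes from a machine sorting the cells it can see into live and dead. A cell that has burst is in neither group, and nor is one caught in a string of released DNA back in the reactor. You could lose half your culture and still get that reading.

So you need a denominator from before the harvest. Set up a vessel you can afford to lose, alongside one in the familiar medium. While the aggregates are fully suspended, take 3 mL and write down the volume remaining. Pellet the sample, add 1 mL of your harvest enzyme, say Accutase, and hold it at 37°C for twenty minutes. Flick it every five minutes, and pipette only at the finish. Count three times and divide the average by three, because you concentrated it threefold.

Now harvest the reactor, and watch it. You want uniform cloudiness. Threads, surviving clumps, and clear liquid are warnings. Multiply harvested concentration by resuspension volume, divide by pre-harvest concentration times remaining culture volume, and multiply by a hundred. That is your percent recovery. Repeated harvests in the familiar medium tell you what is acceptable.

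Suppose it falls short. You may want to blame too long in enzyme, but the tube had just as long. What differed was the stirring, so suspect that cells from this medium tolerate shear poorly. Try a slower stirrer, gentle digestion outside the reactor, and a range of Pluronic concentrations during growth.

The evidence here is narrow. Shear is a working explanation, those remedies are untested, and you must check how pig cells behave for yourselves. Keep the familiar medium until recovery, expansion, and morphology hold over at least three reactor-to-reactor passages using your intended harvest, and log cumulative expansion plots straight against time.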